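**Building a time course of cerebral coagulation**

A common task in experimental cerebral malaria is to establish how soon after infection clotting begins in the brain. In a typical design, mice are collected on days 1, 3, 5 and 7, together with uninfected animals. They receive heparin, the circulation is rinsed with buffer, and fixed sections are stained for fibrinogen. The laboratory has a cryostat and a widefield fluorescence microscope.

Rinsing probably removes the mobile early coagula, making onset look late. Add an unperfused, heparin-free group on each day. Decapitate under deep anaesthesia, promptly halve the brain, and immerse it in cold 4% paraformaldehyde for about 24 hours. Because retained plasma also stains, count only discrete aggregates confirmed by fibrin-specific or platelet labelling. Set thresholds on unperfused, uninfected brains fixed after the same delay. An early excess confined to unperfused tissue suggests washout, so report both dates. This approach rests on reasoning and needs a pilot first.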